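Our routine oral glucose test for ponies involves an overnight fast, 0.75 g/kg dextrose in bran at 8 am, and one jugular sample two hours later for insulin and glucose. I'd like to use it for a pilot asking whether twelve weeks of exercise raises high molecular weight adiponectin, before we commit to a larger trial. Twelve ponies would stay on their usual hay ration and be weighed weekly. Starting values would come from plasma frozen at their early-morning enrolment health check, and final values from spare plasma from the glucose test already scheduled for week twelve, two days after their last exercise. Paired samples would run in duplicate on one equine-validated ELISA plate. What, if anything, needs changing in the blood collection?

If exercise raises high molecular weight adiponectin, your final samples should read higher than the starting ones. The question is whether the collection could produce a difference without any training effect.

Running pairs in duplicate on one validated plate deals with between-plate variation. Waiting two days after exercise limits the influence of the last session, and both collections are in the morning. The starting plasma will be stored twelve weeks longer, but adiponectin is a fairly stable protein when kept frozen. The unchanged ration and weekly weights will help you interpret changes in condition. Season remains a possible influence without unexercised controls, though that is a tolerable limit for a pilot and not one that blood collection can fix.

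The samples differ in another way, however. The first comes from a health check, whereas the last comes two hours after dextrose and bran, when insulin can be very high in ponies. Adiponectin turns over fairly slowly, so any acute shift may be small, but insulin can influence its secretion and feeding can shift plasma volume. Nothing you describe establishes that these effects are negligible for the high molecular weight form, and the training effect may itself be modest. Because every final sample follows the dose and no starting sample does, an acute rise could mimic a benefit, and a fall could hide one. Neither duplicates nor the two-hour insulin result could separate those effects from training, so you could make the wrong decision about the larger trial.

Take one extra jugular sample just before the dextrose at week twelve, and use that for the final adiponectin value, with the same tube type and processing as at enrolment. Confirm that the enrolment sample is also fasted, and if it is not, collect a fasted baseline before exercise begins. The glucose test can then proceed as usual.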